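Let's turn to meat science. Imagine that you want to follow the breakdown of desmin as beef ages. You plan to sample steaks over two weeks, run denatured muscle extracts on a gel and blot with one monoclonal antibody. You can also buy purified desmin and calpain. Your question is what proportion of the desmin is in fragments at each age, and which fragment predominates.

You'll be tempted to add up the bands and take percentages. But does each molecule give the same signal? For another muscle protein, junctophilin-2, purified digests contain fragments that stain clearly yet blot faintly, with the epitope complete. The antibody possibly binds some forms better than others. We shouldn't presume that desmin in beef extracts does the same, but a loading control won't tell us.

So partially digest purified desmin, identify the products, and run a few dilutions for both Coomassie and blotting. Divide each stained band by its sequence mass to estimate relative moles. Now compare the fragment-to-intact ratios. If the methods agree, use your raw percentages for those forms.

If they disagree, try another antibody, or try dividing each band by its own signal per mole, trusting that correction only after it works on a second digest. Before calling any fragment absent, show that you can see it spiked into denatured beef extract. Meanwhile, plot each band separately against aging time, and hold off naming the predominant fragment.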